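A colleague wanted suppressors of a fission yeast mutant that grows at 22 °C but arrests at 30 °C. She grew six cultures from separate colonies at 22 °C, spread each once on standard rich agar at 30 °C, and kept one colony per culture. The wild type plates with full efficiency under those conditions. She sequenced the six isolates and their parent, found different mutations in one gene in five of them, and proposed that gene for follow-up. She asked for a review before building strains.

Colonies like these arise when a rare cell acquires a mutation that lets it divide under conditions that stop its siblings. The plate asks only whether each cell can found a colony, so the mutations it recovers repeatedly should be those that remove the block.

Recurrence becomes misleading when an assay also rewards improvement in normal cells. At an expanding edge in soft agar, or through weeks of passage, generally faster variants take over, and their mutations can outnumber those in any one suppressor gene. Such experiments need wild-type isolates selected and sequenced in parallel.

Here, wild type already plates with full efficiency, and each culture was plated once. A normal cell has essentially nothing to gain in this test, and a slight growth advantage would not release an arrested mutant. Sequencing wild-type colonies from these plates would add little. Her reading is sound, and she should continue in the usual way.

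1. She should confirm that the parent's variants were subtracted and inspect read coverage for large deletions or duplications.
2. She should rank genes by independent hits. Separate starting colonies and different alleles support counting these as five events.
3. She should examine the sixth isolate for reversion, a second change in the original gene, or a lesion in the same pathway as her candidate.
4. She should backcross an isolate to the unsuppressed mutant background and check that growth at 30 °C segregates with the candidate allele.
5. She should rebuild one or two alleles in the unselected mutant, maintain the strains at 22 °C, and test fresh cultures at 30 °C beside the parent and wild type. She should also check whether the original cellular defect is corrected.

The recurrent gene is the right one to pursue. She can call it a suppressor once a rebuilt allele restores growth.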